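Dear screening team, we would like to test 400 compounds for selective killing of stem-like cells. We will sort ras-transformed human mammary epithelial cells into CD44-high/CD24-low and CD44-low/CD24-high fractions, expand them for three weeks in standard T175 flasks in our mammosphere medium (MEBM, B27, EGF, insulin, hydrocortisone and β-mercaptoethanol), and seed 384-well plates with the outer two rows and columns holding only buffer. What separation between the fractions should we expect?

Dear colleagues, edge evaporation is the first thing most screeners would query, and your buffer border should take care of it. We are more concerned that a recipe for selecting cells in one setting is being used to propagate them in another. Selection can produce an impressive percentage through the loss of competitors alone, leaving open whether the favoured cells keep their character as they multiply.

Your medium works largely that way in suspension, but in those flasks the cells will attach. Stem-like cells can then give rise to epithelial CD44-low/CD24-high cells within 14 days, even after a 99.5% pure sort, and the sorted non-stem fraction can die out. You could lose the counter-screen altogether. A truly selective compound would also look weak, because the newly arisen cells would survive in the wells labelled stem-like.

Please expand both fractions attached in DMEM:F12 (1:1) with 10% foetal calf serum, 10 ng/mL EGF, 10 µg/mL insulin and 0.5 µg/mL hydrocortisone. This can preserve both phenotypes for around a month. The media differ in several ingredients, so we cannot say that serum is the reason. As the evidence is limited and other groups' results are inconsistent, please run CD44/CD24 plots every week and on plating day, gated against parental cells, and send them to us before we dispense the library.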